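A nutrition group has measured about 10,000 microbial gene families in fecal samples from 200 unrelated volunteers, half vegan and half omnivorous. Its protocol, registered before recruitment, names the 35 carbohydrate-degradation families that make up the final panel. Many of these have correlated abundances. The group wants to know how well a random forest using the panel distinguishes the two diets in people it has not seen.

Genes carried by the same microbes vary together, so a forest can substitute one for another, and their importance ranks shift between training sets. If a gene clears a cutoff with probability q, its chance of clearing ten independent cutoffs is q¹⁰. Real splits overlap, but unanimity still magnifies instability. Redundancy also lets pruning shed informative genes while accuracy holds.

Those facts motivate averaging Gini over about 20 forests and revisiting early pruning rounds when building a consensus list. Support for preferring it to SHAP is uneven, so anyone selecting that way should compare selection frequencies on common splits.

Here, however, the protocol fixed membership beforehand. Every panel gene has q = 1, whatever its rank, and ordinary cross-validation follows.

Divide the volunteers into ten folds stratified by diet. Train on nine using all 35 families, score the tenth, and rotate, keeping any tuning inside the training folds. Each fold's AUC is the fraction of vegan–omnivore pairs ordered correctly, counting ties as half. Report the mean and spread.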